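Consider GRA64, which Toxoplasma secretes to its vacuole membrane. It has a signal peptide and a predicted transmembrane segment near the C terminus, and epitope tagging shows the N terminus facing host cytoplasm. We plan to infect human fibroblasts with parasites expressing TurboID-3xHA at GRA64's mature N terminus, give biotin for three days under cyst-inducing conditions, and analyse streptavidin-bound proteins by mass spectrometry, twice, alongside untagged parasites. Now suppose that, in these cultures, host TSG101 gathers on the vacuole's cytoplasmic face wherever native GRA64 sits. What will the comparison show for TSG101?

We first need to place the enzyme. TurboID follows the signal peptide, so it survives cleavage and travels with GRA64. If the fusion adopts the reported orientation, it faces host cytoplasm, where ATP and added biotin are available. It labels accessible lysines within roughly ten nanometres, so TSG101 gathered at GRA64 should be in reach without binding it directly.

Our main risk is that a folded enzyme of about 35 kDa may not cross the vacuole membrane as readily as a small epitope. If it stayed inside, we could see plenty of biotinylated parasite proteins and no TSG101. That is a real possibility, since the insertion mechanism is uncertain. However, we would need an almost complete block, because three days of labelling lets even a modest correctly oriented fraction build a signal. We can check by staining for HA after selectively permeabilising the host plasma membrane, with a vacuole lumen protein as the inaccessible control.

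We should also ask whether such long labelling tags cytosolic proteins indiscriminately. It will add bystanders, and untagged parasites cannot control for them because they lack the ligase. But that background would not erase TSG101's enrichment over untagged samples, and its local concentration should favour it over passing proteins.

So we expect TSG101 to be enriched in the TurboID samples in both experiments, with little or none in the untagged controls. That would support proximity to GRA64, without establishing direct binding. If it is missing, we should check the fusion's orientation before doubting its recruitment.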